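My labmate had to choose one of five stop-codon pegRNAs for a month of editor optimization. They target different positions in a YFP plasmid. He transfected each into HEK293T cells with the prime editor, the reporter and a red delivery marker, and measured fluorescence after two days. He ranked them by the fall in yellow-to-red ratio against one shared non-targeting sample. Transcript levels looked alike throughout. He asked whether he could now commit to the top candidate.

Each fall in fluorescence can have two sources. Some plasmid copies acquire the stop codon, and targeting the nickase to the gene can also lower protein output without any edit. The second effect can leave mRNA unchanged, and the shared control misses it because its editor never goes to YFP. Since this background need not be equal at all five positions, his winner may not be the best at editing.

I advised him to repeat the transfection before committing. Each pegRNA needs its own partner sample with Cas9 H840A nickase lacking reverse transcriptase, plus any second nicking guide used with the editor. He should harvest DNA and read fluorescence together at about 48 hours.

The ranking should come from deep amplicon sequencing, using exact intended edits over all aligned reads, with indels tallied separately. With normalized signals N for non-targeting, K for nickase and P for editor, 1 − K/N gives each candidate's background. The quantity 1 − P/K approximates loss associated with editing, but it is unvalidated. If it favors another candidate across replicates, he should follow the reads.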